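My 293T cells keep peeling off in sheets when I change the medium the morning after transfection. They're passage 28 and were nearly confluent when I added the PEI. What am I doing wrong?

Your cells were probably too dense. 293Ts attach weakly, and a nearly confluent plate becomes an overgrown sheet by morning, which lifts as soon as medium catches an edge. In order of likelihood, I'd fix these:

1. Transfect at 60 to 80% confluence. About 3.5 to 4 million cells per 10 cm dish the day before is a good start.
2. Change the medium gently. Warm it to 37°C, handle one dish at a time, skip the PBS wash and pipette slowly down the wall.
3. Check for PEI toxicity. Start with 10 to 15 µg total DNA per dish and a 3:1 PEI to DNA mass ratio, dropping to 2:1 if cells round up before you touch them.
4. Consider the stock. Passage 28 alone is usually fine, but if routine cultures also attach poorly, test for mycoplasma and thaw an earlier vial.

Next time, include an untransfected dish at the same density and give it the same medium change. If both peel, blame density or handling, and if only the transfected one does, suspect the PEI or construct.

If they still lift, coat dishes with 50 to 100 µg/mL poly-D-lysine for an hour and rinse before seeding. You can also skip the medium change, since 293Ts usually tolerate modest PEI doses until harvest.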